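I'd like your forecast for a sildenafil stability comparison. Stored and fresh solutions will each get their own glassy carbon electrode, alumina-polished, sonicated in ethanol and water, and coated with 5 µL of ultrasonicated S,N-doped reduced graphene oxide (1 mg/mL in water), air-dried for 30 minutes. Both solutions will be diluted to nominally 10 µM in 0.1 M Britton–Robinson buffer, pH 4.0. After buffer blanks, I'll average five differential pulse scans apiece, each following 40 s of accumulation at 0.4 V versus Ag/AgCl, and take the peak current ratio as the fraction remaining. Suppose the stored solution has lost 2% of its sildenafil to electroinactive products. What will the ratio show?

I am looking for the difference between 9.8 and 10 µM, which gives a ratio of 0.98 if the electrodes have equal, linear responses. Each receives about 5 µg of graphene material, but pipetting, settling and uneven drying all alter its accessible area. I would roughly expect 3–10% variation between films, giving 4–14% in a ratio of two. To resolve a 2% loss, I need that comfortably below 1%.

Five scans might reduce 1% scan noise to about 0.45%, but they all use the same film, so its sensitivity error remains. Buffer blanks correct only the background. If accumulation starts to saturate the surface at 10 µM, the true difference shrinks further.

So I expect a ratio somewhere around 0.9–1.1, quite possibly above one, that mainly reflects the difference between the electrodes and cannot be read as the fraction remaining. I would alternate both solutions on the same electrode, checking linearity and surface recovery and bracketing each stored reading with fresh ones. Since even that may struggle with 2%, I would prefer stability-indicating HPLC for a loss this small.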